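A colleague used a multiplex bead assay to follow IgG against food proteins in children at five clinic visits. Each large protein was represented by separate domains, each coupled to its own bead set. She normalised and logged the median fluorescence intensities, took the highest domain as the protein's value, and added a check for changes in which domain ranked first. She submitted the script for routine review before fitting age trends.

The script needs a test of whether domains change together. Beads, like array spots, have a limited range, and an antibody response can also plateau naturally. If one domain is already at either limit on the first visit, the highest value can remain constant while antibodies to other domains accumulate. The ranking check would stay silent throughout.

I recommend the following revision. For every child and protein, compute Pearson correlations between each pair of domains over the five visits. Average across pairs and children to reduce noise. Use proteins with near-background fluorescence as the reference, and flag any strongly recognised protein whose average is no better.

Then draw each domain against age, giving flagged proteins priority, and compare raw fluorescence with the assay's upper range. Look for an elevated, level curve with moving curves below it. A single unsaturated curve rising above silent domains is a different case, where the present score is suitable. It is also adequate for parallel curves or for simply calling a protein recognised.

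Do not remove a bead set just because it always reads high, as it may capture the main response. If unrelated human monoclonal antibodies are available, run them on the panel. Their failure to bind would argue against sticky beads.

Where masking appears, replace the maximum with the sum of all domain log signals divided by the number of domains. The bright domain belongs in that sum, and the same domains must enter at every visit. Proteins on one bead set need no alteration.

Lastly, compare both scores with the domain curves. With two domains, one flat, the mean shows only half of the other's change. If it still looks level, present the dominant domain and the rest separately as well. The arithmetic carries over to beads, but the limited evidence comes from arrays, so these checks must establish whether this panel is affected.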